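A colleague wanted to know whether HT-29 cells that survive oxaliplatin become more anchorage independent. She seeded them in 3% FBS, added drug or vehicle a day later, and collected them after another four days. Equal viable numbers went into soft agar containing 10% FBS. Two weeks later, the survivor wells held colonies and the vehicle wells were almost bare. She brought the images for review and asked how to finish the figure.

Most people would first divide the survivor count by the vehicle count and report a large fold increase. That number is unstable near zero, and its denominator may not represent what the line can normally do. Five days in reduced serum can leave capable cells forming hardly any colonies, even when the agar supplies full serum. Her survivors might simply have kept or regained an ability that the controls lost.

The review therefore asked for untreated cells grown in 10% FBS alongside her matched control. Using them as the only control could conceal a real drug effect. Suppression by preculture has been described only qualitatively, in one line, so it needs checking in her HT-29 stock. The recommended repeat was as follows.

1. Pilot untreated cells from five days in 3% and 10% FBS, and set density and imaging from their colony counts. If both behave alike, the matched pair suffices.
2. Otherwise, prepare vehicle and oxaliplatin arms at each concentration. Fix serum from seeding, and match attachment and recovery periods within pairs.
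3. Collect all arms the same way into 10% FBS and count each three times. Retain the big, granular survivors, which can do well in agar despite growing poorly on plastic.
4. Plate triplicate wells in a 96-well plate, starting with 5,000 viable cells in 100 µL of 0.35% low-melting agarose on 50 µL of 1% agarose. Include 10% FBS in both.
5. Score all arms together after 10 to 20 days. Express colonies per viable cell plated, and report treated minus vehicle for each concentration.

She should inspect the full-serum vehicle wells before the others. Growth there, with none from viable low-serum controls, means that the assay worked and the baseline was suppressed. Failure of both calls for checks of viability, gel and line competence. Survivors that exceed only the 3% control justify a claim limited to that condition, while increases at both concentrations support a wider one.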